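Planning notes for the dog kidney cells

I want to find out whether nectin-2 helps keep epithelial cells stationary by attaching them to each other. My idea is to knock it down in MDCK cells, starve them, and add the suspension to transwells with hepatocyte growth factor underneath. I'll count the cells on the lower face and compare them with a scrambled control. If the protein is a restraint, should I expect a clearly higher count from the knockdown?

The most important step is to run both populations densely, with and without time to settle on the membrane. My first idea could return matching counts even if nectin-2 is a restraint. That happens with NECTIN1 in starved A375 melanoma cells, where thinly seeded or unsettled controls keep pace with knockouts, probably because they have no adherens junctions. I don't know that MDCK cells behave alike, so I'll let a pilot decide.

First, I'll borrow the A375 starting point of 40,000 cells per 6.5 mm insert with 8 µm pores, and look to see that neighbours touch. Each condition gets extra inserts.

Second, I'll leave one arm on its inserts for 12 hours with no serum, insulin, IGF1 or attractant. The other arm will spend those hours starving in dishes and be seeded at the last moment, so total starvation matches.

Third, just before starting the gradient, I'll use the extras to check that controls are alive, stain their junctions and count any cells already through in both populations.

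Fourth, I'll put both arms over growth factor for the same period, long enough to give countable migration. I'll subtract the early arrivals and compare absolute numbers, since normalising each arm to its control would conceal a drop in the controls themselves.

If settling brings the scrambled cells down and separates them from the knockdown, immediate seeding was masking the effect, and I'll keep the wait. If both arms show the same separation, I'll drop it. If neither does, with measurable migration and junctions in the controls, I'll believe the negative for these conditions. Without control junctions, I won't have tested junctional restraint at all.

Settling also lets cells recover, attach and lay down matrix, so the comparison is worth finishing whatever the stain shows. I'll order enough inserts for both arms.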